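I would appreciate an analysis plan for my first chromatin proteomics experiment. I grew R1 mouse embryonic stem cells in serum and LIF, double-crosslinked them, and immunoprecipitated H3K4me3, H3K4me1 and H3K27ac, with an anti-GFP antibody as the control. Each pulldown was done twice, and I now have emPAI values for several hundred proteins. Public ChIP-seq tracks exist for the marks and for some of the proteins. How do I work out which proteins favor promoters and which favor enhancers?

A histone-mark pulldown recovers a protein according to the marks on all the chromatin it sits on, regardless of where its peaks are annotated. For proteins concentrated at active promoters, that gives a clear H3K4me3 excess. Polycomb proteins, however, blanket the surroundings of repressed promoters, where H3K4me3 can be as low as H3K4me1. Expect their scores to be close, with Suz12, Ezh2, Jarid2 and Mtf2 falling just on the enhancer side even though PRC2 binds bivalent promoters.

1. Take the mean emPAI of your duplicates, and discard proteins that are less than fivefold above the GFP control.

2. Provisionally write "promoter" where H3K4me3 is higher and "enhancer" where H3K4me1 is higher. Add the H3K4me3/H3K4me1 ratio.

3. Search the table for every PRC1 and PRC2 subunit and mark it unreliable. This is the step that matters most. Annotate their enhancer calls as possible binding around repressed promoters, and keep the flag on PRC1 subunits that lean toward promoters. Do not lift it because duplicates or partners agree, as they share the same bias.

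4. Label the remaining close calls ambiguous, without assuming that they bind both elements.

5. For proteins with emPAI of about 0.1 or more, compute emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] as a rough activity ranking. A low value beside a close call is compatible with repressed promoters, though it is not proof.

6. Bin the public ChIP-seq signals and correlate each protein with each mark. View both marks over whole bound regions and several kilobases to either side. Let the margins of the miscalled proteins define how close is too close, and give accuracy for each class, both including and excluding Polycomb.

Support for this pattern is limited to one stem cell line, so take the cutoff from your own data. Other proteins that spread around weak promoters might behave similarly, but that is untested.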